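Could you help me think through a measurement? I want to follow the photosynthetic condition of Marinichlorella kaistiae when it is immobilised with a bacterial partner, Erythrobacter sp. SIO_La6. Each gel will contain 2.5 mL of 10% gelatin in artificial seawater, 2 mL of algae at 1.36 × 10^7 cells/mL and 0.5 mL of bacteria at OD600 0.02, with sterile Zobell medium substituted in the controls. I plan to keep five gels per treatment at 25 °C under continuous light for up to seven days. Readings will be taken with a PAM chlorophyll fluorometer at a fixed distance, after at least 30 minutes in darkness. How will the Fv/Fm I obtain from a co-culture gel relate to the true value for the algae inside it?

Fv/Fm is calculated as (Fm − F0)/Fm, so it is largely independent of cell number and geometry, and 30 minutes of darkness should reopen photosystem II centres and relax most reversible quenching.

The partner deserves a moment's thought, because some Erythrobacter strains carry bacteriochlorophyll a and have variable fluorescence of their own. To bias your ratio, they would need to supply an appreciable share of the detected light. Each gel starts with 2.7 × 10^7 algae and, roughly, 10^7 bacteria. An algal cell holds on the order of a thousand times more chlorophyll than such a bacterium holds bacteriochlorophyll, so the bacteria would initially contribute well under 1% of the pigment. They will multiply, but continuous light suppresses bacteriochlorophyll synthesis in these aerobic phototrophs, so pigment will not keep pace with their numbers. Their emission also lies at roughly 850–900 nm, where standard chlorophyll fluorometers are not optimised to detect it. Any contribution should be smaller than the variation among your five gels.

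Zero the instrument on a cell-free gel of the same composition and use a saturating pulse, as you would for any immobilised sample. The Fv/Fm from a co-culture gel should then closely match the true value for the algae in the measured region, with no bacterial correction needed, and you can compare it directly with your Zobell controls.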